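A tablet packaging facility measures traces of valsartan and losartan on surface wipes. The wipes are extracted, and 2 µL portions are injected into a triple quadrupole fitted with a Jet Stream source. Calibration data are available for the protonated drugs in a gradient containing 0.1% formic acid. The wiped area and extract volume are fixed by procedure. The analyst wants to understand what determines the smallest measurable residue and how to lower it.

Within the linear range, peak area can be written as A = c × V × E × T. Here c is concentration, V is injection volume, E is the efficiency of forming the chosen precursor, and T covers transmission, fragmentation and detection.

The additive acts on E. It seems natural that acid would maximize E for [M+H]+, but protonation in solution does not by itself predict electrospray yield. E must be compared experimentally.

Hold c, V and the transition constant, and run once with formic acid and once with 1 mM ammonium fluoride in its place. The common factors cancel, so with replicates we obtain:

G = E(fluoride) / E(acid) = mean area(fluoride) / mean area(acid).

For most sartans on this source, G can be near 10, far above a generic allowance of 2 or 3. The fraction of attainable signal forfeited with acid, 1 − 1/G, is then about 90%. Because E belongs to the compound, G does not transfer between classes. Deprotonated phenoxy herbicides and perfluorinated acids change by only some 20–40%. The mechanism is unproven and the tenfold value is thinly documented, so determine G locally for each drug.

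The assumptions dictate the procedure.

1. E depends on polarity, so begin with fluoride and examine both modes.
2. Cancellation requires linearity, so use about 5–10 ng/mL and confirm room for at least a tenfold increase.
3. Each mean must represent one additive and a complete peak, so flush thoroughly between replicate sets and use wide acquisition windows.
4. Calculate G and choose the additive favored by the most affected compounds.
5. Area says nothing about noise, so establish the concentration giving a signal-to-noise ratio of 10 on the weaker transition.
6. Wipe extractives can alter E, so calculate 100 × (spiked extract area − unspiked extract area) / solvent standard area. Target 80–120% and include labeled surrogates.

The smallest measurable residue is the limit confirmed in extract, multiplied by extract volume and divided by fractional wipe recovery.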